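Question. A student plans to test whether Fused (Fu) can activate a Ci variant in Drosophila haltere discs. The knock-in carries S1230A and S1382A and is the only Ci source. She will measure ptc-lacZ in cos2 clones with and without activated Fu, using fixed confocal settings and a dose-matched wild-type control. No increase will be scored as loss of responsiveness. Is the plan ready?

Model answer. The plan judges a mutant solely in a background lacking another pathway component. A mutant may depend on that component when the normal protein does not, so a successful control cannot validate the test. With two Fu sites and Cos2 all missing, she risks scoring a responsive protein as unresponsive.

In wing discs lacking Cos2, Fu activates intact Ci, whereas variants missing a site cluster stay level or are inhibited, for unknown reasons. The same may be true in halteres, but this needs checking. She should first revise the design to compare smo with smo cos2 clones, each with and without Fu, using two-sided tests. A variant that rises only when Cos2 is present, while wild type rises in both, would show that the original background was misleading.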